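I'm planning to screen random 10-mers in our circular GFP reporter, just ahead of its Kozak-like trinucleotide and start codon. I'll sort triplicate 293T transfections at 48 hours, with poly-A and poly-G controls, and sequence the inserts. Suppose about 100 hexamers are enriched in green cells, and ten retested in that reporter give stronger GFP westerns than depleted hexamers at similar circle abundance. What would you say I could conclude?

I first ask what separates the enriched and depleted constructs apart from the hexamer. Both have the same Kozak-like trinucleotide and start codon. That context probably helps a ribosome recognise the start, but it helps in both groups, so it cannot by itself explain why one makes more GFP. It would fail to cancel if the winning motifs worked only by combining with the neighbouring bases. That could happen for an individual motif, but it is an unlikely explanation for about 100 hexamers recovered from inserts in which they can occupy different positions. Needing a decent start context would also be normal for a real initiation element.

Next I wonder whether green cells simply contain more template. Transfection dose varies, and cells take up several plasmids, so inactive inserts can be sorted along with active ones. That mostly dilutes enrichment, and the individual retests at similar circle abundance address both passengers and differences in circle production.

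Matching circles does not match any linear by-products that encode intact GFP, however. A constant contribution would only narrow the gap. To create it, the enriched hexamers would have to consistently favour the production or translation of those minor RNAs. I can't exclude that, but it is less likely than an effect on the circle, and it matters chiefly for a strict claim of cap independence.

I would conclude that the screen has identified short sequences that increase GFP output per circle in this reporter in 293T cells, most likely by promoting internal initiation. The ten retested hexamers are directly supported, and the remainder are credible candidates. I would call them IRES-like elements, with their strength measured relative to the depleted hexamers. Transfecting purified circles would confirm cap independence, and changing the flanks or coding sequence would show how portable they are.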